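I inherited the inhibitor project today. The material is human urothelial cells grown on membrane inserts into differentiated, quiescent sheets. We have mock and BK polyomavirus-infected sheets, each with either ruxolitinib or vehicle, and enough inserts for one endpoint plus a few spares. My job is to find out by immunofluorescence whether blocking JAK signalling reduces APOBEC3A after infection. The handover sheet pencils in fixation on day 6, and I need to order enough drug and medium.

I should order for at least three weeks and aim to fix around day 21. The drug can only reduce a signal that the vehicle group has developed. In differentiated urothelium, APOBEC3 accompanies late cell damage and extrusion, so on day 6 I would probably be comparing two blanks. Abundant viral protein on day 14 would not justify stopping either.

Day 21 has only modest support, and cultures from different donors can run weeks apart. I will therefore check a spare infected vehicle insert for nuclear inclusions and VP1-positive cells lifting out before I commit the rest. If those are missing and the mocks look healthy, I will wait. If the sheets start disintegrating, I will bring fixation forward.

All four groups get fixed together and co-labelled with VP1 and an APOBEC3A-specific antibody, since APOBEC3B could obscure a drug effect with a broader one. Across several regions, I will count infected cells, their VP1-negative neighbours and remote cells separately. Measuring only within VP1-positive cells would discard most of the response I am trying to block.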